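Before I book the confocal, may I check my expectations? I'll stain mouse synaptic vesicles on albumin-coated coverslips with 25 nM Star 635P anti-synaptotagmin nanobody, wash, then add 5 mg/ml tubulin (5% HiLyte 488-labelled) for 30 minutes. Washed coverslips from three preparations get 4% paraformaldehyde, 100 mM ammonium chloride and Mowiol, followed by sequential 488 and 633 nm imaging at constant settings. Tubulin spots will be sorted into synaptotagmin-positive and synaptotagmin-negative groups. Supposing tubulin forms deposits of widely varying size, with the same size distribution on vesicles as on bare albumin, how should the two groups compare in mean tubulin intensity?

With the same size distribution and labelling fraction, the two groups should be equally bright on average. Could large deposits give enough far-red signal of their own to be scored as synaptotagmin-positive? That would move bright spots into the positive group and inflate its mean. However, HiLyte 488 is essentially unexcited at 633 nm, and sequential imaging keeps its emission out of that measurement. Protein and paraformaldehyde autofluorescence is also very weak in the far red compared with Star 635P, so it is unlikely to reclassify spots.

I'd expect about the same mean tubulin intensity in both groups, with broad, overlapping distributions and no consistent difference across your three preparations.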